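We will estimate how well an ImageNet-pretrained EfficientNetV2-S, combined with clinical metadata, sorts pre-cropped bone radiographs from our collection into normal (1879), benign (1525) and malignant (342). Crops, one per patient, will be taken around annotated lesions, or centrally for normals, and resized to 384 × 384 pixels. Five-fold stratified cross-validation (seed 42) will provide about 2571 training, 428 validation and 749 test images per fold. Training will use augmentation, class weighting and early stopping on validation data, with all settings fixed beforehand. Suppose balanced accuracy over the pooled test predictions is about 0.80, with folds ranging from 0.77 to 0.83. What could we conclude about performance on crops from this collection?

ImageNet networks were developed on colour photographs whose labels mostly survive resizing and whose subjects fill much of the frame. Your crops share the prominent subject, but they are greyscale, and resizing discards absolute lesion size and some fine trabecular detail. Those losses could limit accuracy, but the test images undergo the same treatment, so their cost is already included in your score.

The evaluation also relies on framing resembling that of the images you want to describe. Your normals are cropped centrally and your lesions by annotation, so magnification or anatomical position could help reveal the label. This could contribute substantially to recognising normals, though less to separating benign from malignant. It would undermine a claim about finding tumours on whole radiographs, but your question concerns crops prepared in exactly this way. With one crop per patient, fixed settings and separate validation data, the test predictions fairly represent that task.

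You could therefore conclude that the combined image and metadata model achieves about 0.80 mean class recall on unseen, similarly prepared crops from this collection, against a chance level of 0.33. A rough 95% sampling interval is 0.78 to 0.82, dominated by the 342 malignant cases. With only about 68 of those per fold, a range of 0.77 to 0.83 is ordinary sampling variation. Report the confusion matrix too, since 0.80 overall need not mean 80% sensitivity for malignancy, and state that the result depends on annotation-guided cropping.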